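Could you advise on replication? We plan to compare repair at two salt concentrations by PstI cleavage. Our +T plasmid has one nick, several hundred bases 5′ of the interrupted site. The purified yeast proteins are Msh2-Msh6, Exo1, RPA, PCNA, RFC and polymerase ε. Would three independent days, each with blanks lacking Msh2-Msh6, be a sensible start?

Counting by band position overestimates a product whenever something else lands there, much as coeluting isomers of equal mass inflate a microcystin measurement. With +T substrates, PstI nicks the insertion-free strand, and a nearby Mlh1-Pms1 nick opposite can make unrepaired DNA look repaired.

Your mixture has no Mlh1-Pms1, however, and its starting nick is distant, so nothing completes that break. Polymerase ε also doesn't displace strands, so your blank escapes the inflation possible with polymerase δ.

Go ahead. Run both salts together each day, subtract each one's blank from its percent cleaved, and report the three paired differences with their spread.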